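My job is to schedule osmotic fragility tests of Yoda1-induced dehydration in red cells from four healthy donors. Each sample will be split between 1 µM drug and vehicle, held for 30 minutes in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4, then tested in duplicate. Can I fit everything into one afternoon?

Donor variation is the obvious concern, but splitting each sample takes care of baseline differences. I pause longer over having one early endpoint. That makes a slow response look like none, provided the deadline was borrowed from faster conditions. It would happen in RPMI/Albumax, where this dose needs about 6 hours to dehydrate cells detectably, probably because calcium is low. There I'd need 6- and 24-hour samples and a saline positive control.

But my cells will sit in saline with 2 mM calcium, the very condition in which the shift appears within half an hour. The deadline belongs to this buffer.

One afternoon it is. I'll stagger the pairs so each gets 30 minutes, dilute 10 µL into 250 µL of each hypotonic saline, spin after 5 minutes, read supernatants at 415 nm and compare half-lysis tonicities within donors.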